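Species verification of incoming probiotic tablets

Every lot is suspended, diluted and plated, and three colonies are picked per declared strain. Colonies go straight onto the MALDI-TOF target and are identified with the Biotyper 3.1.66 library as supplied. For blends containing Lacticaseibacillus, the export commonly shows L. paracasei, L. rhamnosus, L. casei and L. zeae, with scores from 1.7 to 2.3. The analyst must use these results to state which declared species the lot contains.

1. Flag every L. zeae result from 1.700 to 1.999 as probable L. rhamnosus. This decision matters most. L. casei looks the natural choice because it is closer to L. zeae and has a single reference spectrum. Yet L. rhamnosus, despite having thirteen, may be called L. zeae roughly a quarter of the time.
2. Examine the match rankings, because a score threshold alone misleads. An L. casei call barely over 2.0 may also be L. rhamnosus, while one near 2.2 with L. zeae close behind leans toward true L. casei. Other names are usually right even at low scores.
3. Apply 70% formic acid to fresh spots of weak isolates, as better spectra may result.
4. Send flagged isolates for L. rhamnosus PCR before any other assay. The primers must exclude L. zeae and L. casei, or a band settles nothing. Use L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negatives.
5. Follow negatives from amplifiable DNA with L. casei and L. paracasei assays, as these are the next candidates. Sequence housekeeping genes or the genome if doubt remains.
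6. Require a second, independent assay before changing a name. A 16S sequence can corroborate L. rhamnosus, but L. casei and L. zeae are too alike in that gene.
7. Check the declaration. Listed L. rhamnosus adds support, but listed L. casei frequently proves to be L. paracasei.
8. Exclude undersampling before writing "absent," because routine picking can miss minor strains. For 95% detection at colony fraction p, take ln(0.05)/ln(1−p) random colonies, or 14 when p is 0.2. Also run PCR on pooled growth and the tablet. A tablet-only positive points to scarce or nonculturable cells.

Step 1 rests on limited, single-laboratory evidence. Recheck it against PCR whenever the library, extraction method or sample source changes.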